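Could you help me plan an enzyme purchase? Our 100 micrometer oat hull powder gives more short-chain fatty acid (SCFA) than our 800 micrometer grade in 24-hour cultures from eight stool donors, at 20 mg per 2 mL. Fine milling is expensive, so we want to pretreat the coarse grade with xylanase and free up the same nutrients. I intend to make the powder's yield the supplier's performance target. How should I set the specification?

Your treated hulls will still be coarse, whereas your target comes from a powder with far more surface. Some of its advantage may be physical, and releasing nutrients might not reproduce that part. Non-nutritive particles can give SCFA a modest boost that grows with fineness, even after a full day in 5% glucose. Not every lab sees this, so test it before signing.

Set up washed 100 and 800 micrometer glass beads at 0, 20, 50, 200 and 500 mg per tube. Every tube needs fermentable carbon, or you risk a false negative. Run one set with 5% glucose and another with enough to approximate your hulls' yield. Use 1% overnight inocula from your eight donors, anaerobically, for 24 hours at 37°C.

Fit SCFA ~ bead size + bead mass + (1 | donor). Look for alkali leaching with sterile and inoculated pH readings and a second material.

Then compare the two materials' fine-minus-coarse gaps at similar area, calculating bead area as 6 × mass / (density × diameter). If beads reproduce part of the gap, relax the target by roughly that much, leaving a margin for differences in shape, chemistry and carbon supply.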